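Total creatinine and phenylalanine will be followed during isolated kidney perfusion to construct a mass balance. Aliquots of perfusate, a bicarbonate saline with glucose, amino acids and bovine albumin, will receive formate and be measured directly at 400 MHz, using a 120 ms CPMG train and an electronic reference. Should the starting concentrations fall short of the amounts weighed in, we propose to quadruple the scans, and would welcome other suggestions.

The analytes here share a tube with a large binding partner whose signal is deliberately allowed to decay. Any molecule exchanging rapidly with such a partner decays faster as well, losing area and gaining width together. Albumin would therefore be my first suspect for a shortfall. More scans would measure the same deficit more precisely, and the balance would still understate what is circulating.

I suggest using the broadening to estimate the missing area. At 600 MHz and 80 ms, the multiplier is about 1 + 0.567 × excess linewidth in Hz, but your field and echo time need their own calibration. Titrate albumin from 0 to 18 g/L into about 6 mM TSP with formate, and regress the ratio of protein-free to observed TSP area on excess width. Define that excess as the half-height width above the protein-free value, less any increase in formate's width, which accounts for shimming.

Measure each metabolite's excess likewise against matched albumin-free perfusate, and apply your fitted line sample by sample. Try it first on fresh perfusate, where corrected values should come within about 10% of the weighed amounts.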